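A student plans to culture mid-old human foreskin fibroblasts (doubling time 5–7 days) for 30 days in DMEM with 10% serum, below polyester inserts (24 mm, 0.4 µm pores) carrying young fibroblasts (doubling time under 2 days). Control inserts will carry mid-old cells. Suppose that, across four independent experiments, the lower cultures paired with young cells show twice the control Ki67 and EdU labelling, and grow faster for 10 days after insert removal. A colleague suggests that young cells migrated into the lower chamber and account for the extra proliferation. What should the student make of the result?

The colleague's suggestion deserves a calculation, because very few contaminants would be needed. A cell doubling every two days could in principle complete 15 doublings in 30 days, against about four to six for the mid-old cells. A small founding population could therefore raise Ki67 and EdU labelling and sustain faster growth after the insert was removed.

Those founders would first have to cross the membrane, however. A fibroblast nucleus is roughly 10 µm across, and although it deforms, it cannot squeeze through rigid openings much below a few micrometres. Fibroblast migration assays typically use 8 µm pores for this reason. A 0.4 µm pore admits proteins, small vesicles and perhaps thin cell processes, but no cell capable of dividing. Transfer would require a torn membrane, overflow or a pipetting error, and such an accident would have to recur with a similar effect in four independent experiments. That is unlikely with ordinary handling.

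A separate question is which of the lower cells responded. Mid-old cultures are heterogeneous, so the increase could reflect many slow cells cycling faster or preferential expansion of the more vigorous ones. This would matter for a claim that individual cells had been rejuvenated, but in either case the extra proliferation belongs to the mid-old culture.

The student should therefore read the result as a real effect of young cells on mid-old proliferation, transmitted through the shared medium and most plausibly caused by secreted factors. Migration is not a credible explanation with these inserts. The growth advantage over cultures paired with mid-old cells lasts at least 10 days without the young cells present, and testing conditioned medium would be a sensible next step towards identifying its cause.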